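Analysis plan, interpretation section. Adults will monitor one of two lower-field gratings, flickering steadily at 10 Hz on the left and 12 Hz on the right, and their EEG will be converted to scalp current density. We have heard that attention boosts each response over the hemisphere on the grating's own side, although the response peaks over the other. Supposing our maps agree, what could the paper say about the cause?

We will first locate the effect with a whole-scalp, two-tailed cluster-based permutation test of attended versus unattended, separately for each tag. Testing only the strongest electrodes would assume that attention acts at the contralateral peak, leaving the expected ipsilateral increase unexamined.

A cluster will not establish a mechanism. Attention might broaden the response topography, or intrinsic alpha, which is stronger ipsilateral to the attended side, might lock to the flicker. We will report the location as a finding and present both accounts as possible explanations.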